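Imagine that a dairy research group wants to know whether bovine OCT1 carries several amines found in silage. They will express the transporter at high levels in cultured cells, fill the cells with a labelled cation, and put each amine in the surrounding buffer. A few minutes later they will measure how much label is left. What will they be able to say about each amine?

The usual approach counts faster emptying as transport and anything else as no transport, and the flaw lies in that second rule. A transported compound can slow the probe's exit. In HEK293 cells overexpressing OCT1, sumatriptan makes cells keep roughly twice as much dobutamine within two minutes. With a cattle transporter and different compounds, that is our cue to check.

So we load with 1 µM probe for an hour, wash twice at 37 °C, and add buffer with or without 10 µM amine. We sample at zero, within the first minute, and at 2, 5 and 10 minutes, dividing treated by buffer values. We also compare similarly loaded expressing and empty-vector cells, measuring cells and buffer at 0 and 2 minutes, with and without amine. This tells us whether any change needs the transporter.

Now suppose that one amine leaves extra label inside. Should we cross it off? No, because a substrate could do exactly that. We keep it, along with any amine that changes nothing, and next measure its own uptake in both cell lines.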